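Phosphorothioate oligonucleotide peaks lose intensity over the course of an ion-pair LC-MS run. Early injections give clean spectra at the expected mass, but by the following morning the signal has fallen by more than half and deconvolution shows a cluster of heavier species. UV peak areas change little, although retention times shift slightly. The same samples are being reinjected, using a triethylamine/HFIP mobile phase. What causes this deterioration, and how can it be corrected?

The likeliest cause is a buildup of sodium and potassium adducts as the mobile phase ages and metal ions leach from glass and the flow path. Stable UV areas show that the oligonucleotide is still eluting, but its MS signal is being divided among more species. Aging and evaporation of TEA/HFIP also reduce ionization and shift retention.

The mass spacings distinguish the possibilities. Steps of +22 and +38 Da indicate sodium and potassium, while about +53 Da suggests iron. Phosphorothioate oxidation replaces sulfur with oxygen and gives species 16 Da lighter, so it does not explain a heavier cluster.

Prepare fresh mobile phase, equilibrate and reinject the same vial. Recovery implicates the eluent. Make small batches daily with MS-grade reagents, and keep them tightly capped in well-rinsed, solvent-compatible plastic bottles that have never seen detergent.

If adducts persist, bypass the column, disconnect the MS and flush the LC with 0.1% formic acid in water/methanol to displace metal ions. Rinse with water and re-equilibrate thoroughly. A short acidic wash between injections can prevent recurrence if the column permits it. If that fails, try a new column, and clean the source if total signal remains low.

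For long sequences, inject a standard every ten or so samples and track its adduct fraction to catch deterioration early.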